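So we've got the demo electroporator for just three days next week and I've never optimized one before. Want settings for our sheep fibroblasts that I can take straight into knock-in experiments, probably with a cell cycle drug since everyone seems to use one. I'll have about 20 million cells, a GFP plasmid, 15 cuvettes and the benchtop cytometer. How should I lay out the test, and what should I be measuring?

Optimize on cells treated as they will be for the knock-in, because settings that suit cycling fibroblasts can kill arrested ones. After overnight nocodazole, they may need 15 to 20% less voltage. This doesn't hold everywhere, so I'd test with and without the drug, using a million cells and 5 to 10 µg of plasmid per cuvette, with buffer and volume fixed.

1. The evening before, treat about a third of the cells. Nocodazole at 100 ng/mL for 15 to 16 hours is a common starting point. Collect the floaters too, and check arrest by DNA staining.
2. On day one, run four voltages on each population, using eight cuvettes. For 4 mm cuvettes, try 150, 200, 250 and 300 V with one 10 ms square pulse, or bracket the vendor's fibroblast program. Plate unpulsed controls for both.
3. On day two, measure GFP percentage, viability and absolute live cell count. Rank by live GFP-positive cells per cell input, since percentages hide losses. Use four cuvettes to refine the winners, treating fresh cells the night before.
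4. On day three, read those and use the last three to repeat the best, ideally with real Cas9 and donor, since GFP only measures delivery.

Aim for at least 50% survival, and replate some cells sparsely to check that they still form colonies. If arrested cells do badly throughout, use the untreated setting and add the drug after recovery, or skip it. Many knock-ins work without one, and pretreatment may add little.

Pulsing untreated cells with 70 µg/mL nocodazole in the cuvette, then plating drug-free and changing the medium next morning, may help knock-in more. The benefit is uncertain, so use two of your last cuvettes to compare it with matched DMSO, checking junctions by PCR after ten days.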